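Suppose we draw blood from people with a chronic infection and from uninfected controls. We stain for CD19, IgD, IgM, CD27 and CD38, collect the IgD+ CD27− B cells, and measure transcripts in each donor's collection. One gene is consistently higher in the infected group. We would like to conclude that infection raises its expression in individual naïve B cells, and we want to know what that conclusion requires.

Begin with what enters the tube. A gate selects staining, so it may accept a fraction c of memory cells. Let naïve cells express the gene at level N and memory cells at level M. Assuming similar RNA content, we observe

Y = (1 − c)N + cM.

If infection changes neither cell type, the groups still differ by

ΔY = (c₁ − c₀)(M − N).

Thus, when M is ten times N, raising c from 0.05 to 0.20 nearly doubles Y. What matters most is the difference in contamination, and the procedure follows from that.

1. **Measure c locally.** It can be around 0.3 under computational CITE-seq gating, but appears several times smaller in healthy fluorescence sorts. The cause is unknown and published experience is mixed, so neither value can be borrowed.
2. **Use independent evidence.** Every collected cell already satisfied the sorting markers, making reanalysis circular. Memory cells usually carry receptor mutations, so sequence each donor's receptors or reconstruct them from RNA-seq.
3. **Classify the sequences.** Essentially unmutated IgM/IgD is consistent with naïve identity. Switching or substantial mutation suggests contamination, while light mutation alone does not. Approximate c as memory-like sequences divided by all sequences assessed, avoiding raw read fractions, which overweight plasmablasts.
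4. **Refine only if contamination is evident.** On CD20 versus CD24, then CD21 versus CD24, enclose the dense CD20-low/mid, CD24-low/mid, CD21-mid cells with polygons. Expect most contaminants to remain. Support is purely computational, and many cells are lost, including CD21-low subsets, so pilot recovery in each group.
5. **Compare c₁ with c₀, even after refinement.** Lowering both does not make them equal. If they differ, fit Y against group with and without c, or examine verified naïve cells individually. An effect that disappears on adjustment cannot yet be called intrinsic.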